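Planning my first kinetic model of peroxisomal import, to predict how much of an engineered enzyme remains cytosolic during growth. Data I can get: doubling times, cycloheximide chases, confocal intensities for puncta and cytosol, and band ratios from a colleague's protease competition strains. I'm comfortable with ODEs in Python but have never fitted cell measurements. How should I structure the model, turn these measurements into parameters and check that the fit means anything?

Start with two pools, cytosolic C and peroxisomal P, and first-order import: dC/dt = s - (k + mu + dc)C and dP/dt = kC - (mu + dp)P. Here s is synthesis, k import, mu growth, and dc and dp degradation. The steady-state cytosolic fraction is (mu + dp)/(k + mu + dp), so synthesis drops out.

Fix mu as ln(2) divided by doubling time. Estimate dc from chases of an untargeted version and dp from a well-imported one, loading equal culture volumes. Trust early points most, since cycloheximide disturbs cells.

For imaging, subtract autofluorescence and integrate over whole compartment volumes, because mean brightness badly understates the cytosolic share. Then k = (P/C)(mu + dp). Slow fluorophore maturation hides young cytosolic protein and inflates k.

For the protease strains, add cleavage at rate kc and a cleaved pool. Don't fit the band ratios as import, though: protease can probably ride in on its substrate and keep cutting, so blots can understate k and flatten differences. Instead, image the fluorophore that cleavage separates from the tag. Its imported fraction is f = Bv/(Bv + 1 - v), where B is peroxisomal over cytosolic mean brightness and v is the peroxisomal share of cell volume (roughly 0.0085 in glucose-grown budding yeast). If all species are stable and cleavage prevents import, f = k/(k + kc + mu). That chiefly constrains k/kc, so calibrate kc with an untargeted substrate or treat the values as relative at matched protease levels.

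Fit log parameters with scipy's least_squares, weighting by biological replicate error. First check that you can recover known parameters from noisy simulated data, then use profile likelihoods to see which are constrained. Finally, predict a growth rate or expression level you didn't fit. Add saturable import only if the cytosolic fraction rises with expression.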